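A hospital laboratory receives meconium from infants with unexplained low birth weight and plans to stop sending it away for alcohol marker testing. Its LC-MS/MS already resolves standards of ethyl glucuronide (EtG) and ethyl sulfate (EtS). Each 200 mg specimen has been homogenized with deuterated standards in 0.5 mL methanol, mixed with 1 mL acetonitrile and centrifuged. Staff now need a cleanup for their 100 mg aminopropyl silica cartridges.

Collect the markers separately and wash out the interferences between them. Methanolic ammonia would release both markers with the interferences, whereas ammonia in acetonitrile selectively releases EtS. Use 1 mL of each freshly made cartridge solution.

1. Condition with methanol, then 1% aqueous formic acid.
2. Apply the supernatant, rinse with methanol and vacuum-dry for 3 minutes.
3. Elute EtS with 5:95 ammonium hydroxide (25%)/**acetonitrile**.
4. Remove interferences with **1% formic acid in methanol**, then methanol, and dry for another 3 minutes. This wash is only known to spare EtG when it follows step 3.
5. Elute EtG into a second vial with **3% formic acid in methanol**.

Take both fractions to dryness under nitrogen at 50 °C before pooling them in 100 µL of 0.1% aqueous formic acid. Earlier pooling produces ammonium formate and weakens the signal.

Prepare calibrators in blank meconium. Performance across sorbent brands is unestablished, so test every fraction from a spiked specimen, and reduce the acid wash's strength or volume if EtG escapes.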